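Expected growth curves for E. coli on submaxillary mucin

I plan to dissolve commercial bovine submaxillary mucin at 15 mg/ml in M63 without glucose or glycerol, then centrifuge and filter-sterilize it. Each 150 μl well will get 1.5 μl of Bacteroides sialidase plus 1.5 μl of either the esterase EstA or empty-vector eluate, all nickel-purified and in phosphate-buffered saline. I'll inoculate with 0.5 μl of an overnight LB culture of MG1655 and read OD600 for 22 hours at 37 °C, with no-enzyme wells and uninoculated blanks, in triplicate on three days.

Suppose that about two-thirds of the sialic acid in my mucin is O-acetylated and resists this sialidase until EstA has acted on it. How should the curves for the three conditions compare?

I'll start with what MG1655 can eat here. It grows on free sialic acid, but has no sialidase and makes little use of intact mucin. If the mucin is roughly 10 to 15% sialic acid, I have about 1.5 to 2 mg/ml, or 5 to 7 mM, enough for clear growth with carbon still limiting. Centrifugation and filtration will remove some mucin, but all wells share that stock, so this lowers the plateaus without reordering them unless most is lost.

Could something else feed the cells? The LB is diluted about 300-fold, which should support only around a hundredth of an OD unit. The enzymes are in PBS, so they bring no glycerol, and any residual imidazole or nickel is diluted 100-fold and matched by the empty-vector eluate. Free sialic acid or peptides in commercial mucin could give some background, but would have to rival the released sugar to hide the effect. That is unlikely, and the no-enzyme wells will show it.

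EstA also releases acetate, which E. coli can use. Each acetyl supplies two carbons against eleven in N-acetylneuraminic acid, so I would expect a modest bonus, too small to explain most of the gain. Conversely, slow spontaneous loss of O-acetyl groups could let sialidase alone creep upward over 22 hours, though it is unlikely to close the gap near neutral pH. The cells' own esterase, NanS, mainly serves sialic acid that is already free, so it should not unlock the bound pool.

I therefore expect little growth without enzyme, an intermediate plateau with sialidase plus empty-vector eluate, and the highest plateau with sialidase plus EstA. After subtracting no-enzyme growth, the combination should give roughly three times the yield of sialidase alone if digestion nears completion. The two sialidase curves may rise similarly at first, then separate as the wells without EstA exhaust their accessible sugar.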